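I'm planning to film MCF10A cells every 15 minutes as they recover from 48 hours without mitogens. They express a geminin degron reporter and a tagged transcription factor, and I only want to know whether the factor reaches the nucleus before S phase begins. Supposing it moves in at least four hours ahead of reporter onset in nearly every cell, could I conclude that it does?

You are taking a marker validated in one state into another, where its built-in assumptions may fail. Polymer chemists, for example, overstate the crystallinity of plasticised poly(lactic acid) when they assign its crystal form by the pure polymer's temperature rule.

Your system has such a shift. Reporter onset roughly matches the start of replication in cycling MCF10A, but after starvation EdU becomes detectable about an hour later, so an absolute entry time needs an offset.

To overturn your ordering, though, replication would have to start at least four hours before onset. The shift is smaller and runs the other way, merely stretching a four-hour lead to about five. So yes, you could conclude that nuclear entry comes first. Compare the two events in each trace as planned, and report the lead relative to reporter onset, with no additional calibration.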